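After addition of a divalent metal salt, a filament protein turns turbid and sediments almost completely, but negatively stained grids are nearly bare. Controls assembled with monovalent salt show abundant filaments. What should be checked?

Check first whether the protein has formed large bundles or paracrystals that never stay on the grid. Divalent cations often cause bundling, and the material may settle in the tube, wash off during staining, or land in a few easily missed clumps. Turbidity and pelleting alone cannot distinguish bundles from amorphous aggregates.

The quickest test is to mix a few microlitres each of protein and metal solution directly on a glass slide, so nothing is lost in transfer or washing. Add a coverslip, wait about 15 minutes without letting it dry, and examine by differential interference contrast, phase contrast or darkfield microscopy beside a protein-free buffer blank containing the metal. Needles or cables, such as vimentin can form with zinc, suggest bundles, irregular granules suggest aggregates, and a cloudy blank indicates salt precipitation. Including some fluorescently labelled protein will show whether the fibres contain it. Keep using grids for the monovalent controls, whose single filaments are below optical resolution.

The causes, likeliest first, are these:

1. Bundles are being lost or overlooked. Resuspend gently with a cut tip immediately before sampling, adsorb for one to two minutes on freshly glow-discharged carbon, and blot lightly with minimal washing. Survey many squares at low magnification and inspect the edges of dense clumps for filaments.

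2. The metal has aggregated the protein. This is especially plausible with zinc or copper, but check the slide before assuming so. Titrate downwards, trying roughly 0.5 to 10 mM for magnesium or calcium and 10 to 500 µM for transition metals. Check the pH after addition, and try adding the metal to preassembled filaments.

3. Grid preparation is disrupting the structures. Water or metal-free washes can dissolve assemblies that depend on the cation. Wash with complete assembly buffer, or fix briefly with 0.1% glutaraldehyde in an amine-free buffer, although grids can miss large bundles even after fixation.

4. The metal is precipitating with the buffer and carrying protein down. Phosphate is the usual culprit, so switch to HEPES or MOPS if the blank clouds.

On the next run, make grids within the first minute and at a metal concentration just below the onset of turbidity, when bundles may be thin enough to interpret. Also treat a turbid aliquot with excess EDTA, or TPEN for zinc, since rapid clearing argues against irreversible aggregation. If the grids remain bare and the slide is inconclusive, fix, embed and thin-section the pellet to see directly what sedimented.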